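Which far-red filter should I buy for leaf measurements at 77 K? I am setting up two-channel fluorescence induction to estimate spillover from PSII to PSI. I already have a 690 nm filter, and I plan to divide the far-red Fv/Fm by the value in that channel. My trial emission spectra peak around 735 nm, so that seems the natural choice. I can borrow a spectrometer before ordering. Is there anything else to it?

Borrow the spectrometer, and buy the filter that matches the lowest Fv/Fm. If you cannot run a scan, choose 750 nm.

PSII emits directly at 735 nm, and your ratio would credit that light to spillover. Going far to the red does not escape it. The PSII tail fades more slowly than the PSI band, so its share falls until about 750 nm and then grows. Expect roughly a tenth to a fifth of Fm to be PSII at 760 nm. Since Fv/Fm is around 0.8 for PSII and 0.2 for PSI, the lowest value marks the cleanest channel.

1. Give the leaves thirty minutes of weak far-red light before freezing. This sets State 1 and makes the tail easier to see, although it also gives more spillover than State 2.

2. On fresh, matched replicates of each species, collect the Fm spectrum and R = Fv/Fm at 690, 730, 740, 750, 760, 770 and 780 nm.

3. Take the bottom of the trough in R as your PSI wavelength.

4. Estimate the leftover PSII share, γ. Set γ(λ) = (a + bλ)/Fm(λ), predict R(λ) = γR690 + (1 − γ)RI, and let a solver adjust a, b and RI to minimise the squared errors over 730–780 nm. RI is PSI's own Fv/Fm. Try a gently curved, declining tail too, and expect γ to move by a few hundredths.

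5. Accept the fit only if it follows the trough, puts RI under every measured R and keeps γ between zero and R/R690. Avoid templates from isolated PSII particles, whose vibronic shoulder suits leaves poorly.

6. At your wavelength, calculate S = (R/R690 − γ)/(1 − γ), the fraction of PSI fluorescence at Fm due to spillover. Quote the range for γ = 0 to 0.20 as well.

This assumes pure PSII at 690 nm, constant intrinsic PSI fluorescence and a wavelength-independent Fv/Fm for each photosystem. The evidence covers only a few flowering plants in State 1, so rescan whenever your material or pretreatment changes.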